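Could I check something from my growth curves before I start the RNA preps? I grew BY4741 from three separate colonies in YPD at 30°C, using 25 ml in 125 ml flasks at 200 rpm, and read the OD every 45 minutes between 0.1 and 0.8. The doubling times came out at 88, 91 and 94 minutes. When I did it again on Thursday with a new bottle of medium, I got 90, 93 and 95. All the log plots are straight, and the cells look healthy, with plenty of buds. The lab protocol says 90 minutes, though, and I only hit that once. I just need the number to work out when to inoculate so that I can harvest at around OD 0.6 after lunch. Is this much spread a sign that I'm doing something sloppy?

No, that is very good reproducibility. Your six values average about 92 minutes, all within roughly 4% of that, and the two days agree. The protocol's 90 minutes is just a round figure, so plan with 92.

1. Grow an overnight starter in YPD, and measure its OD in the morning using a 1:20 dilution.
2. Dilute it into prewarmed YPD to OD 0.1, keeping your usual flasks and shaking speed. For a starter at OD 5, that is 0.5 ml in a final 25 ml.
3. Allow four hours for the 2.6 doublings to OD 0.6, plus roughly an hour of lag if the starter was saturated. Inoculating at 8:30 should have you harvesting around 13:30.
4. Read the OD late in the morning to refine the timing. Once it reaches 0.3, you have about an hour and a half left.

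If you are studying genes sensitive to growth phase, it is better to keep the cells in log phase overnight. A calculated starting OD of 0.0001 from a log culture reaches 0.6 in about 19 hours.

Either way, harvest every sample at a similar OD and freeze the pellets promptly, since expression can change within minutes of leaving the shaker.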